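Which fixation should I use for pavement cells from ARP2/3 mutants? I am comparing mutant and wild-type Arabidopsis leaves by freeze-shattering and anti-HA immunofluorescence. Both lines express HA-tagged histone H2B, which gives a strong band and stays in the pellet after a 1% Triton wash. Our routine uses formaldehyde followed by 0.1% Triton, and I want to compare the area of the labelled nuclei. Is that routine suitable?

Fix both genotypes promptly and identically in fresh formaldehyde, just as you planned. Extra anchoring matters when the antigen is ARP2/3 itself, and possibly other peripheral membrane or actin-associated complexes. ARP2/3 can leave aldehyde-fixed cells during permeabilization despite resisting Triton in microsomes, so it is crosslinked with MBS ahead of and during fixation. Your tag, however, is on a core histone. H2B is packed into nucleosomes and formaldehyde fixes it well, so you have no reason to add MBS or change detergent.

Give leaf pieces an hour in your usual fixative, wash, blot, freeze between slides in liquid nitrogen and shatter. Permeabilize for an hour in PBS with 0.1% Triton, block, and leave in anti-HA overnight at 4°C. Follow with secondary antibody and DAPI.

Use untagged leaves to judge background. Antibodies cannot enter uncracked cells, so some nuclei will show only DAPI. Collect complete stacks from leaves of the same age, and outline the nuclei with the same rule in both lines.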